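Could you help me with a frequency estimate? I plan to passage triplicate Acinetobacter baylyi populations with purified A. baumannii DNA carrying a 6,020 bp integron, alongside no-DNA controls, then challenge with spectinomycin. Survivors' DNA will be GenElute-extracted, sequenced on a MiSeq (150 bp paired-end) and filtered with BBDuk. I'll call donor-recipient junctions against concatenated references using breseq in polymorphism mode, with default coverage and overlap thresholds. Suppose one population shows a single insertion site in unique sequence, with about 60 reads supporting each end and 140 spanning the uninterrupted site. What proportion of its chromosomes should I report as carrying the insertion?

Start with what each chromosome contributes. One carrying the insertion has two junctions, whereas one without it has a single uninterrupted site. Your two sets of 60 reads therefore measure the same chromosomes twice and should be averaged. Adding them would wrongly give 46%.

Could those junctions be artefacts? Base-calling errors produce mismatches, and library chimeras generally join scattered positions. Neither plausibly creates about 60 reads at each end of one insertion in unique sequence, provided the reads have varied start positions. Leftover donor DNA can inflate coverage inside the integron, but it has no recipient flanks and adds to neither count.

Next, could either allele be preferentially lost? Spectinomycin changes the population's composition, so your estimate applies after the challenge. Inhibited or dead cells may still contribute DNA, which helps explain how uninterrupted sites could persist. During extraction, both alleles lie on large chromosomal fragments that should bind and elute alike. After library fragmentation, the insert's 6,020 bp length is irrelevant, because you are counting short local sequences. Ordinary BBDuk adapter and quality filtering should also treat them alike. Finally, breseq requires overlap on both sides of a breakpoint, but with 150 bp reads, modest differences in usable overlap would shift the estimate by only a few points. For the truth to be 50%, both junctions would have to be recovered at less than half the efficiency of the uninterrupted site, and nothing here suggests that.

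Report about 30%, calculated as 60/(60 + 140), with a rough 95% read-sampling interval of 24–36%. The overlap-adjusted frequency from breseq should be close. Describe it as the proportion of chromosomes carrying this insertion in DNA from that population after spectinomycin challenge, since it does not measure the original transformation frequency.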